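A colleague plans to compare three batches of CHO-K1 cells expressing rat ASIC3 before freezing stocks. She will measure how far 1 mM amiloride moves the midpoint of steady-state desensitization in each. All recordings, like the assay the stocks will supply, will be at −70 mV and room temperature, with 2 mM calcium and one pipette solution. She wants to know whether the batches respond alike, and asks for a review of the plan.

The holding potential is −70 mV for both the batch check and the later assay. Amiloride's acidic shift is well developed there, at roughly 0.4–0.7 pH units, so she will be measuring a clear effect under the conditions in which it will be used.

Trouble arises when that number is carried to positive potentials, because very little shift remains at +50 mV with internal sodium. Care is also needed when loss of the shift in a mutant is used to name a binding site. Her question involves neither inference, so a second voltage or a mutant panel would not help her choose stocks.

The routine procedure is appropriate:

1. Decide beforehand how large a difference between batches would matter for the assay. Interleave the batches across recording days, so that daily variation isn't mistaken for a batch difference.

2. Check the pH of every solution after adding drug. Keep calcium at the planned 2 mM, since a higher concentration makes the shift smaller.

3. In each cell, record a reference step from pH 8 to pH 6, and repeat it periodically to follow rundown.

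4. Condition for 20 seconds at a series of pH values spanning both curves, with and without 1 mM amiloride. Follow each with a drug-free pH 6 test and allow recovery at pH 8.

5. Check a longer conditioning period at the outset, because amiloride slows entry into steady-state desensitization. Then use the same duration for every batch.

6. Divide test peaks by reference peaks and fit both curves. Subtract the amiloride midpoint from the control midpoint for each cell, and compare the batch means and their confidence intervals.

The plan answers her question as it stands. She should go ahead at −70 mV and freeze the batches that agree within her chosen tolerance.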